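Can a treatment alter my means of watching it? I've been reading about galectin-8, a protein that gathers on damaged membranes inside macrophages. The calcium chelator BAPTA-AM stops it gathering, probably by suppressing local calcium signals, so the membranes look protected while damage continues.

Then there's the MUH assay, which estimates cell number from esterase activity. In glioblastoma cultures given dehydroascorbic acid, it can hold steady while counts drop, possibly because each remaining cell is more active. Both treatments seem to reach a link between event and signal.

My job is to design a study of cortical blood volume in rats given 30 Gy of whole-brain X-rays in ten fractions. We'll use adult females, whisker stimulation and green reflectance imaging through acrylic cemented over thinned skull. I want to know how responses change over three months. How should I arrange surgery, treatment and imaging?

My link is the light path, which could also receive the treatment. In mice, this course can degrade cemented Plexiglas windows, though the evidence is a pilot observation and the cause unknown. For rats it's only a suspicion. Still, blur could flatten local responses, and I'd blame the vessels for a failing window, much as one might credit protection for missing galectin. Neither baselines nor shams would reveal it, since their windows are unexposed.

Unlike a cell's enzymes, my window can be added later. I'll randomize age-matched rats to X-rays or sham anesthesia, implant both groups afterwards, once scalp and weight permit, and compare cohorts at matched window ages. Before accepting any design with a pretreatment baseline, I'd need to show that irradiated and sham windows stay optically equivalent in living rats throughout follow-up.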